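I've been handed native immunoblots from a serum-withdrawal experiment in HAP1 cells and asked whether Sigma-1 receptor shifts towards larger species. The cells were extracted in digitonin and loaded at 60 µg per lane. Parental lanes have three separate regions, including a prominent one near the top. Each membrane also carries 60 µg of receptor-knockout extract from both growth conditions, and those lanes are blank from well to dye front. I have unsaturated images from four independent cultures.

I first need to decide which regions count as receptor. A strong top band can be antibody background when a native gel carries a lot of RIPA lysate, however clean the antibody looks on SDS-PAGE. The sign of that problem is a band that remains in knockout cells.

Here the knockout lanes are empty at the same load, on the same membrane, under both growth conditions. All three regions therefore depend on the receptor. Large assemblies surviving a mild detergent such as digitonin are also plausible. Dropping the top would discard real signal, possibly the very change I was asked to find.

I'll do ordinary densitometry. I'll draw the same three boxes on every parental lane, subtract local background, and divide each region by the sum of all three. Then I'll compare fed and serum-deprived samples, pairing them by culture and treating each culture as one replicate.

I'll report the distribution of receptor signal after digitonin extraction. It won't tell me subunit counts or the proportions inside living cells.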